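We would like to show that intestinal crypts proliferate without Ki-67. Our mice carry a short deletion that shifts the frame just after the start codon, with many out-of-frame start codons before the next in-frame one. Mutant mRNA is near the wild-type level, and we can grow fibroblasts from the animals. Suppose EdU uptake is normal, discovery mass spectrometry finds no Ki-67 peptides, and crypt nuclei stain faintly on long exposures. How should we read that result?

Read it as proliferation after strong depletion, with the staining unresolved. Residual Ki-67 signal occurs in the intestine and fibroblasts of such mutants, and its dependence on the transcript is established in a fibroblast line. Neither the intervening start codons nor the missing peptides rule out real protein, so do not use mutant sections as your blank.

Check that your antibody binds downstream of the edit. Then give mutant and wild-type fibroblasts two independent siRNAs and a control, confirm knockdown, allow the protein to turn over, and image identically. Loss of signal with both indicates residual Ki-67 in those cells. Signal that stays while the wild type clears is probably background, and poor knockdown is inconclusive.

For the crypts themselves, you need an independent mouse allele lacking the whole coding region. Verify locus, transcript and protein, inspecting overexposed crypts. Stain the three genotypes together and try (M − N)/(W − N) as a first estimate of what remains, using mutant, null and wild-type intensities in the linear range. Claim proliferation without Ki-67 only if the null crypts also take up EdU.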